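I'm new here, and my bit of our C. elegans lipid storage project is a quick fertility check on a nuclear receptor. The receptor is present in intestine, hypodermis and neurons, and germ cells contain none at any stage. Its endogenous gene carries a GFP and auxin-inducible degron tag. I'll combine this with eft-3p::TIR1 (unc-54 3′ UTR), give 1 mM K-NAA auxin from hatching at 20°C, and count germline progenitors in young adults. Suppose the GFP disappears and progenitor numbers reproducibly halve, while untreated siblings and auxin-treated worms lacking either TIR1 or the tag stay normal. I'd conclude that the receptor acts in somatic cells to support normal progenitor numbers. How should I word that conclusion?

The step that needs examining is the move from losing the protein to saying where it acts. Your TIR1 construct is intended for somatic expression, but suppose it had some activity in the germline. For a protein present in both places, that could undermine the argument. Here, germ cells contain no receptor at any stage, so there is no germline pool to destroy, including a maternally supplied one. Even leaky TIR1 would leave the relevant loss in the soma.

Could something other than receptor loss halve the count? Auxin can affect worm physiology, and TIR1 with auxin might have effects of its own, but the treated animals lacking the tag cover both. Treated animals lacking TIR1 cover an interaction between auxin and the tagged allele. Normal untreated siblings show that the tag and any background degradation don't produce the phenotype. Disappearance of GFP confirms depletion, and any undetected remainder would tend to understate the receptor's contribution.

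The effect could well be indirect. A receptor involved in lipid storage might alter nutrient supply, signalling or the pace of development, and treatment from hatching allows all of these to influence the young adult germline. Each would still be a somatic action supporting progenitor numbers, so none contradicts your claim. They would matter if you named a particular tissue, a direct signal or an adult maintenance role, and your sentence does none of that. It also properly names progenitor numbers, which is what you will have measured.

Your conclusion is sound, and I would state it with confidence: "Auxin-induced depletion of the receptor from hatching halved germline progenitor numbers in young adults. As the receptor is absent from germ cells, these results show that it acts in somatic cells to support normal progenitor numbers."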